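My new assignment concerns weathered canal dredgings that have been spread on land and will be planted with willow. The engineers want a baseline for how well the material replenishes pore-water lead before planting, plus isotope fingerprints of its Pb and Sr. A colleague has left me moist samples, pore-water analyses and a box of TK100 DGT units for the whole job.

That box suits the Sr and fingerprinting, but the baseline calls for Chelex. Protons leaving TK100 can apparently bring bound lead into solution, multiplying apparent resupply by something like three to ten, especially where the material neutralizes acid poorly. Calling that a simulation of willow roots would be tempting, but it is unvalidated.

So I'll expose both resins side by side and take R = cDGT/cporewater from Chelex alone. Since dredgings can hold lead from several sources, I'll also check that the two resins give matching Pb isotope ratios.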